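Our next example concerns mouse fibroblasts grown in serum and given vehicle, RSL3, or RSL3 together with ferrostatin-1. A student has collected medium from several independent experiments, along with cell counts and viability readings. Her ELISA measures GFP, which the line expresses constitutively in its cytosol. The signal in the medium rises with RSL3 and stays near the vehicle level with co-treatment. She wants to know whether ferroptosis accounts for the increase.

A rescue can be read against untreated cells as long as the inhibitor has no separate way of lowering the signal. With prostaglandins, that condition can fail. Healthy cells make them continually, and ferrostatin-1 can reduce that production, possibly because synthesis needs lipid peroxides. There you must judge rescue against inhibitor alone. You also need cell-free medium, because serum brings in oxylipins that living cells consume.

But look at what she measures. GFP is a protein already sitting in the cytosol, and it gets out when membranes break. It has no peroxide-dependent synthesis for the drug to suppress, and serum contains none for cells to stop consuming. Her three groups answer her question, so we proceed in the usual way.

First, she converts the readings to concentrations with her standard curve and ordinary assay blank, checking that they fall within the working range. Second, she confirms that the wells started with comparable cell numbers and were incubated equally long. Third, she analyzes log concentrations by ANOVA, with experiment as a block, comparing RSL3 with vehicle and co-treatment with RSL3. Each independent experiment counts as one replicate. Fourth, she checks the viability readings, which should show that RSL3 killed cells and ferrostatin-1 protected them. Finally, she reports the concentrations and fold changes with confidence intervals.

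If those comparisons hold, she can conclude that RSL3 causes ferrostatin-sensitive leakage of GFP, as expected from ferroptotic membrane rupture. A second inducer or FSP1 overexpression would strengthen the assignment, as in any ferroptosis experiment. She would not call leakage unique to ferroptosis, since other kinds of lysis spill proteins too. But the return to the vehicle level means just what it appears to mean, and she can write it up.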